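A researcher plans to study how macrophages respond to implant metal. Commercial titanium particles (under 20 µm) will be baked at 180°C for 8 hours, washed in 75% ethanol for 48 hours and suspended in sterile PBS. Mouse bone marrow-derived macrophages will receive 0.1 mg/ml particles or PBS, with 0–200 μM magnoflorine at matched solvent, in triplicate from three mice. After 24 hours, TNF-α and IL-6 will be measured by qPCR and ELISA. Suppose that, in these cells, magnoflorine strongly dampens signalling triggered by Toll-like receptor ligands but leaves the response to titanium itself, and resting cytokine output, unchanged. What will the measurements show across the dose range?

Your prediction depends on what the macrophages are responding to when they meet these particles. Commercial titanium can carry adherent endotoxin, and if enough survived cleaning, part of the cytokine output would come through TLR4. Magnoflorine would remove that part, and you would appear to have inhibited the response to titanium.

For that to matter, the cells would need to see roughly 0.1 EU/ml or more, which at 0.1 mg/ml means about 1 EU per milligram of cleaned powder. Ethanol washing alone would not reliably get you below that, and neither would autoclaving. However, eight hours of dry heat at 180°C is a real depyrogenation treatment, well beyond the three to four hours commonly used at that temperature. It should cut activity by roughly a thousandfold or more, and it also damages bacterial lipoproteins. Even allowing for some protection on the particle surface, the powder would have to start out heavily contaminated to leave an active dose. Recontamination afterwards is also unlikely with endotoxin-free PBS and plasticware, although sterility alone doesn't guarantee that grade.

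The other consideration is that clean titanium is a much weaker stimulus than LPS, especially for unprimed macrophages. Your induction may be modest, and TNF-α mRNA may have passed its peak by 24 hours. That limits the size of the signal, particularly by qPCR, but it would not create a trend with magnoflorine dose.

You should therefore see essentially flat dose responses. Whatever rise in TNF-α and IL-6 the particles produce over PBS, probably a modest one, will be about the same from 0 to 200 μM magnoflorine, by both qPCR and ELISA, and the PBS wells will stay at baseline. A parallel set of LPS-treated wells would show strong suppression and confirm that the compound was active in your hands.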